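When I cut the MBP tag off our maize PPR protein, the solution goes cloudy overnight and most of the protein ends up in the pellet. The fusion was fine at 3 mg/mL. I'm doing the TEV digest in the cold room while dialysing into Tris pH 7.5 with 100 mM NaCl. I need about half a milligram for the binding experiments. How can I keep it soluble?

I'd raise the salt first. MBP often keeps a poorly soluble PPR protein in solution, and you're removing it while dropping to 100 mM NaCl at a fairly high protein concentration. For the next attempt:

1. Dilute the fusion to 0.5 to 1 mg/mL in 50 mM Tris pH 7.5, 400 to 500 mM NaCl, 10% glycerol and 1 mM DTT or 0.5 mM TCEP. Check the predicted pI of the cleaved protein and keep the pH about a unit away, remembering that Tris rises about half a unit in the cold.
2. Digest overnight in that buffer without dialysis. TEV is somewhat slower in high salt, so use about 1:20 by mass.
3. Spin, then run gel filtration in the same buffer. If the PPR is close to MBP in size, try heparin to separate them, lowering the salt only enough to bind.
4. Concentrate only as far as you need, and flash-freeze small aliquots. A 5 to 10 µM stock covers most gel shifts, and dilution into the assay takes care of the salt.

Before committing the prep, try 50 µL digests at 100, 300 and 500 mM NaCl, each with a no-TEV control. Spin the next morning and compare supernatant and pellet by SDS-PAGE. If uncut fusion also drops out at 100 mM, low salt alone is enough to cause it. If the cleaved protein precipitates throughout, try 50 mM each of arginine and glutamate, or 0.1% CHAPS. Persistent precipitation suggests poor folding or construct boundaries, so check for leftover transit peptide and express at 16 to 18 °C.

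Start with 3 to 5 mg of fusion to allow for the tag's mass and losses. If cleavage remains troublesome, use the intact fusion with an MBP-only control, which is common practice for PPR binding experiments.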